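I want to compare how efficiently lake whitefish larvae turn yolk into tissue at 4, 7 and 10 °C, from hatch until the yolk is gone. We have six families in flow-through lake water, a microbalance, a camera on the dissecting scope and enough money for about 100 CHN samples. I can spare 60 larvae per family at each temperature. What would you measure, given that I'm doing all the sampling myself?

I'd measure the dry mass of body and yolk separately, and calculate efficiency as body mass gained divided by yolk mass lost. Photographs are useful for length and timing, but yolk volume is a rough guide to mass.

For each family and temperature, take 15 larvae at hatch, 15 at about half yolk and 15 when it is nearly gone, leaving 15 for losses. Photograph a few twice weekly, or every two days at 10 °C, to time the sampling by stage. This also staggers your workload. Don't wait for complete absorption, because larvae will already be burning tissue.

Euthanize, photograph and dissect them, keeping the oil globule with the yolk. Dry at 60 °C to constant mass in preweighed tins, pooling five larvae per tin. Practice on spares first. If the yolk ruptures too easily, weigh whole larvae and yolk-free bodies from matched subsamples and subtract.

For CHN, run body and yolk from all 18 groups at the start and end. Those 72 samples give carbon and nitrogen efficiencies and leave 28 for duplicates and midpoints. Ask the lab for its minimum mass, since the final yolk will need more pooling. Analyze with family as a block.

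Filter the inflow to about 5 µm and check guts as you dissect, because whitefish feed before their yolk is gone, and lake plankton would inflate your efficiencies. If you find food, calculate efficiency from the earlier samples, since emptying the gut won't remove tissue already built from it.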